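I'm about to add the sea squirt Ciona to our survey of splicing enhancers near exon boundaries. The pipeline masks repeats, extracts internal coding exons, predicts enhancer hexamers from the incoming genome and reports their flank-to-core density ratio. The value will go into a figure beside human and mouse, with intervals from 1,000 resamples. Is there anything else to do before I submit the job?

Yes, there is one thing. Your pipeline builds a new standard for every sample and then treats the readings as comparable. Identical code doesn't ensure equally good standards, and a poor one gives its sample an apparent peculiarity. Here the standard is the Ciona hexamer list. False motifs could push its ratio either way, and your figure would present that as a change during chordate evolution.

I can't say that Ciona's list will fail, but zebrafish gives grounds for checking. Its own RESCUE-ESE list is dominated by C-rich, A-poor motifs and prefers amino acids that its exon ends avoid, while those ends are very similar to ours. The list probably understates or reverses enrichment, even as a flank-to-core ratio.

Pause the pipeline between prediction and scanning. Compare the bases of shared and Ciona-only motifs with coding sequence and verified enhancers. Fit amino acid frequencies against distance over codons 2 to 34, splitting leucine, arginine and serine into their two codon blocks. Rank-correlate the slopes with representation in the list, which should give a negative value. If it doesn't, compare Ciona's slopes with the mammalian ones. Where they differ or are nearly flat, don't borrow mammalian motifs. Where they agree, test the shared motifs and the human list in the same way, and scan every species with those that pass.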